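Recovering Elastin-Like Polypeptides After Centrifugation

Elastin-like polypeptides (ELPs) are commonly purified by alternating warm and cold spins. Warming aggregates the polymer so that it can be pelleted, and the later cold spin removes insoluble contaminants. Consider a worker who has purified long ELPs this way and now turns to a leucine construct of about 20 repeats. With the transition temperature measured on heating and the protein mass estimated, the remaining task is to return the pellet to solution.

Most people first try gentle mixing in cold buffer, expecting a smaller chain to dissolve more easily. Yet short, hydrophobic ELPs can remain aggregated under conditions that readily dissolve their longer relatives. Their disassembly temperature may lie so far below their assembly temperature, a gap called hysteresis, that refrigeration cannot reach it. The cold spin then removes product together with contaminants.

Two precautions matter most. First, keep the time above the transition temperature short, including time on the bench, and chill the pellet as soon as it is collected. Second, resuspend in ice-cold buffer and sonicate in an iced bath before the cold spin. Thirty minutes is a starting point, although pellets may require longer. The risk grows above roughly 0.4 mg/mL, so allow more than 2.5 mL per milligram where practical.

These figures rest on one family of constructs, and findings elsewhere are mixed. Verify recovery by spinning a sample and examining its supernatant and pellet by electrophoresis. Substantial product in the pellet calls for more cold buffer and further sonication.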